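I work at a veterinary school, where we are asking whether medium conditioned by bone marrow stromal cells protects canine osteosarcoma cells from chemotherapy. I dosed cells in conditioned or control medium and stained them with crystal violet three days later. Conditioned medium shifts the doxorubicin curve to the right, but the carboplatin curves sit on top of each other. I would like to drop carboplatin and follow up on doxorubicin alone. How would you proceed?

Keep carboplatin for one more round. Cells it has fatally damaged may stay attached for days, and crystal violet stains them along with the survivors, so substantial protection could be invisible on day three. Your doxorubicin shift validates the timing only for doxorubicin.

Set up 72-hour and 120-hour exposures side by side in both media, on three separate occasions. Seed lightly enough that untreated wells are still growing on day five, fix a spare plate at dosing, and add lower concentrations because the IC50 will probably fall.

At each time, normalize to untreated wells in the same medium and divide the conditioned-medium IC50 by the control IC50. Take confidence intervals from the per-experiment log ratios. If a gap opens late, use the spare plate to check whether the media simply support different growth rates, then confirm protection by colony formation after washout.

Evidence for this masking comes from a single ovarian cancer line, so your dog cells may behave differently. If the curves still overlap, report no detectable protection at either duration.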